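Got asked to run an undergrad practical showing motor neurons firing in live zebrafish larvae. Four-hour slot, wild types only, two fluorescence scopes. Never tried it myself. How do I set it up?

I'd label the motor neurons yourself beforehand and have the students mount, stimulate and image. The established route is to inject a dextran calcium indicator into the tail muscle the day before. The dye travels back along motor axons, so it works in wild types without dissection.

- Rehearse twice, starting a few weeks ahead, ideally with someone who microinjects. Check that both scopes have GFP filters, a 20x or 40x objective and a camera managing 10 frames per second. Save a good movie as a backup.
- The day before, anesthetize 30 to 40 larvae at 3 days post fertilization in 0.02% buffered tricaine. Inject about 1 nl of 10% Calcium Green-1 dextran (10,000 MW) into one or two muscle segments near the vent, avoiding the cord. Let them recover overnight in the dark at 28°C. Using them at 4 days keeps them below the UK and EU protection threshold, but check local rules.
- If you have no injector, bathe skinned muscle in Calcium Green-1 AM on the day instead. It loads mostly motor neurons, probably through their axons. Dissolve 50 µg in 20 µl of Pluronic F-127:DMSO (1:4) and dilute 1:50 in Ringer's. Under tricaine, peel the midbody skin from both sides, leaving the muscle intact. Soak for a full hour in the dark, wash well, and keep the larvae in Ringer's. Skinning takes practice, so check your signals in rehearsal.
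- That morning, pick larvae with good circulation and distinct cells in the ventral cord. Expect to reject many, and mount several good ones as spares.
- In class, embed larvae on their sides in 1.5% low-melting agarose, cooled to about 35°C. Allow at least 15 minutes without tricaine, since it silences the neurons.
- Record for 20 seconds, tapping the dish or touching the exposed head after five. Rest the fish for two minutes between trials with the shutter closed.

Allow 30 minutes for the introduction, 45 for mounting, two hours for imaging and 45 minutes for analysis. That gives eight groups half an hour each on a scope, and those waiting can film escape responses on their phones.

In Fiji, have students plot the fractional change in brightness for a cell and a nearby background patch. Movement is the main trap: a real signal rises quickly and fades over a second or more, whereas a twitch shifts the whole image. If twitching spoils your rehearsal, paralyze the larvae yourself with alpha-bungarotoxin before class.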